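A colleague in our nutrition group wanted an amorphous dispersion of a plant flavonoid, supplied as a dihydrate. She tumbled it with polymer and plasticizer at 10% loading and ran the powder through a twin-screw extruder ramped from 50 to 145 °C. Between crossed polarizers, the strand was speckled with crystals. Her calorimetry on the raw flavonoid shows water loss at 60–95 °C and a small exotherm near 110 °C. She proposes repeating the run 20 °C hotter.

I would change the order of addition before raising the temperature. The exotherm suggests that dehydration leaves a disordered solid, which then recrystallizes. In her blend, both events may finish before the polymer has properly melted, leaving the hot zones to dissolve stable crystals.

She should feed only polymer and plasticizer at the throat, melt them through two kneading blocks, and cool the melt to about 85 °C. She should probe it, since it can run 5–10 °C above the barrel, and use enough plasticizer to reach roughly 1,000–10,000 Pa·s there. A second feeder should then deliver fully hydrated flavonoid immediately before a 90° kneading block, with everything downstream held well below 110 °C. The particles will then lose their water while being worked into fluid polymer. Without that prompt mixing, they can still recrystallize.

Evidence for this approach is limited to one drug in one matrix, so it may not transfer to her flavonoid. She can check by running the crystalline anhydrous form identically and examining both strands under polarized light.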